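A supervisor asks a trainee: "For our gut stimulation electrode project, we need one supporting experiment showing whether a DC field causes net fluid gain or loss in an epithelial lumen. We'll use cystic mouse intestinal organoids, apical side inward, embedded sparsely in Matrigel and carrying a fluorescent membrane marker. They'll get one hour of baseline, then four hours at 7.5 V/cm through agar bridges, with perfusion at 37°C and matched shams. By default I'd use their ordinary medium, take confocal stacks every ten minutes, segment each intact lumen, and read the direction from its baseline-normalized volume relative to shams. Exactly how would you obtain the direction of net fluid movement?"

We start with a closed lumen full of essentially incompressible fluid. If its volume changes, fluid has crossed its boundary, whether by secretion, absorption, electro-osmosis or leakage. Since we want only the net direction, we need not separate those mechanisms. The field may stretch or move an organoid, which would mislead us in a single section, but full stacks distinguish shape from volume. Segmenting the lumen itself also keeps us from counting cell swelling as luminal gain.

Next we consider the surroundings. Ordinary medium supports basal secretion, and Matrigel resists expansion, but shams share both, and elastic resistance should reduce a response without reversing it. The membrane marker and repeated illumination are also shared. Sparse embedding limits mechanical contact and field distortion between neighbors. Agar bridges keep electrode products at a distance, while perfusion clears salt leaching from the bridges.

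The current has effects that shams do not share. Across a 200 µm organoid, 7.5 V/cm gives 150 mV, divided among several membranes, so electroporation is unlikely. Any rupture would show as an abrupt collapse, distinct from the gradual change of an intact lumen. Heating is less negligible: assuming a conductivity of 1.5 S/m, we deposit about 0.8 W per milliliter, or 0.2°C per second without cooling. A shallow perfused chamber can readily shed that heat, but inflow at 37°C does not guarantee 37°C in the gel, so we would confirm it once with the field on.

With that checked, there is little risk of reading the wrong sign, and we use the default. We divide each lumen's volume by its baseline mean, follow it over four hours, and compare field with sham using independent chambers as replicates. A rise relative to shams means the field drives net fluid gain, and a fall means net loss relative to the unstimulated lumen.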